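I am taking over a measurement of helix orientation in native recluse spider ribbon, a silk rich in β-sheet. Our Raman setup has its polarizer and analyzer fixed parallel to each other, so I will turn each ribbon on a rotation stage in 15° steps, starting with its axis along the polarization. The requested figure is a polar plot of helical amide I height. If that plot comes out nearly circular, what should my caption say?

A circle alone won't justify "random helices." Turning the sample still probes the same band, which in this silk can be unpolarized while other helix-associated bands favor the fiber axis. I'll therefore plot 1266 and 1416 cm⁻¹ beside 1658 cm⁻¹ for several ribbons. Fitted heights at 0° and 90° give P = (I₀ − I₉₀)/(I₀ + I₉₀), which I'll trust only if it withstands changing the neighboring peaks' count and widths. If all three are near zero, my caption will say "no detectable helix alignment." If the added bands stay polarized, it will say "helix orientation unresolved."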